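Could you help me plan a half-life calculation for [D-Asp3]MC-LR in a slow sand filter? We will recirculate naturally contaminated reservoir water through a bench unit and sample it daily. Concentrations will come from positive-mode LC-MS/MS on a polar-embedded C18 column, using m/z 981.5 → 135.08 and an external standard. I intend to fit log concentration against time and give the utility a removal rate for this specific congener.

First establish whose decay you would be fitting. In some samples, isomers lacking an Adda backbone methyl overlap your peak and share that transition. Their usual levels in water are unknown, so compare early and late extracts with the standard. A joint excess of 553.3, 361.2 and 585.3 under the peak reveals them. You could then try quantifying on 539.3, confirming separation from [Dha7]MC-LR, which also yields it. If the isomers appear, report removal of summed isomers, and withhold a congener half-life until a selective transition passes validation.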